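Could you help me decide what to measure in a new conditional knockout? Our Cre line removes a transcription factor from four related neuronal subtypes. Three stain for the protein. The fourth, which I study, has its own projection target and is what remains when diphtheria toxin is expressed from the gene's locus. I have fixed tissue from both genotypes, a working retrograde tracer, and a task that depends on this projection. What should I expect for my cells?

Your cells may well change along with the other three. Expression too weak to kill through a toxin can still be strong enough to shape a neuron, so I would proceed as follows.

1. Backlabel your cells in controls and probe for the transcript by fluorescent in situ hybridization. Score each cell as mean intensity minus background, using knockout sections to establish nonspecific signal. Everything else depends on this, and the forecast below lapses if sensitive detection finds nothing.

2. Order the four subtypes by expression and list the traits that follow that order. Expect deletion to move those traits toward the low end in every subtype. Yours can move further even if it already comes last.

3. Compare genotypes within the same anatomical regions, verify subtype with independent markers, and count the neurons.

4. Score accuracy and variability in your task, since animals may complete it while performing worse.

Support for this pattern comes from a single factor, so get effect sizes from your own pilot. Because your Cre reaches all four subtypes, you will need projection-restricted deletion to locate the cause in yours.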